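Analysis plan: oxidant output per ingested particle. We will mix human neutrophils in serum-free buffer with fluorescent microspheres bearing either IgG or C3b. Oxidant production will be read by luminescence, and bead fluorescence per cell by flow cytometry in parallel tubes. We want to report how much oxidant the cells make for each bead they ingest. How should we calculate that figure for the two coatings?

The denominator must count only internal beads. In serum-free suspension, neutrophils internalize most bound IgG beads but leave a larger share of C3b beads outside. Dividing by total bead signal would therefore understate output per ingested bead more for C3b. Since the gap may differ with our preparation, we will measure it for every donor.

Beads will carry an Atto647-labeled oligonucleotide and matched opsonin densities. Both assays will use ten beads per cell, shaken at 37°C for 25 minutes. Cytometry samples will then be iced and split, with one half receiving buffer and the other complementary quencher oligonucleotide at 1 µM final. After ten minutes on ice, we will fix and acquire them, confirming that quenched free beads go dark.

After background subtraction, quenched mean cell fluorescence divided by unquenched mean gives the internalized share. The quenched mean divided by the brightness of one unquenched bead estimates ingested beads per cell. We will divide oxidant output per cell by that second number and compare coatings within donors.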